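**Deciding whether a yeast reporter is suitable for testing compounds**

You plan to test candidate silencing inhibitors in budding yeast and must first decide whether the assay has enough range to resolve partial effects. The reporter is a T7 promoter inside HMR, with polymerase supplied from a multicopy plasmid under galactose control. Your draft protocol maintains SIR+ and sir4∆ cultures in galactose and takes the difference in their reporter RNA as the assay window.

**Problem:** This protocol could make you discard a good reporter. Expect a window of only about 2.5-fold from continuous growth, although repression is about 200-fold two hours after induction.

**Cause:** Why cells kept in galactose escape silencing so much has not been determined.

**Fix:** Measure the window soon after induction.

1. Grow both strains in selective medium with 2% raffinose to about OD600 0.7, and save uninduced samples.
2. Add prewarmed 20% galactose to 2%, topping up with galactose medium to keep the density constant.
3. Harvest at two hours and confirm a strong sir4∆ signal.
4. Run random-primed RT-qPCR on total RNA. The T7 transcripts give no detectable functional protein, so a protein readout won't work.
5. Normalize to ACT1 and divide sir4∆ by SIR+. Give a lower bound if SIR+ is undetectable.

**Checks:** Include cells lacking polymerase, and immunoblot for equal induction.

**Decision:** Keep the draft protocol only if the same strains, at the same density, give matching ratios both ways. Otherwise, judge the reporter and test compounds by timed induction, recording the time with each ratio.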